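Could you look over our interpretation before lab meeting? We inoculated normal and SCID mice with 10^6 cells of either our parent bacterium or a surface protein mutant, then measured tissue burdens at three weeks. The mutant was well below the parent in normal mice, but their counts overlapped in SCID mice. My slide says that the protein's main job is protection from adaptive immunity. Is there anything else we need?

Overlapping counts like these can arise in two ways. Removing adaptive immunity may remove the mutant's only obstacle, or a generous inoculum in a permissive host may let it catch up despite another handicap, probably as burdens level off. Your experiment cannot distinguish these, so change the slide to "No difference detected in SCID mice at 10^6."

The essential next step is to give SCID mice each strain at 10^6, 10^5 and preferably 10^4. If they separate where the parent still colonizes consistently and is easily measured, repeat that dose with about ten new mice per group and a complemented control. Reproducing the defect would establish a role outside adaptive immunity, without excluding one within it. Show the doses that gave no difference too.

Also sample the inoculation site in normal mice around day three, since a deficit that early points away from adaptive responses. Your original claim becomes credible if the deficit develops alongside those responses and the strains remain equivalent in SCID mice near the parent's infectious threshold.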